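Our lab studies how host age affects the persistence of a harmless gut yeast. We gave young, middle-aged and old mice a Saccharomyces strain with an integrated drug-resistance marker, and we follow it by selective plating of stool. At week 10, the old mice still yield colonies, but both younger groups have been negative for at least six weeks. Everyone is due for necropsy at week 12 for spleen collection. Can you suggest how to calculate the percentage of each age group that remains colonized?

A percentage taken from stool would score every silent carrier as uncolonized, potentially turning an age difference in shedding into an apparent difference in carriage. Weeks of negative plates do not exclude a population further inside.

Use the scheduled necropsy to measure that population in all ages. Obtain a last stool sample, then keep each mouse's proximal small bowel, ileal, cecal and colonic contents apart, avoiding transfer between them. Plate weighed, homogenized and diluted material on your selective yeast agar.

Convert counts to CFU/g using colonies × dilution factor × suspension volume ÷ (volume plated × grams sampled). The value for one colony is that sample's limit.

Your percentage is 100 × mice with any confirmed positive segment ÷ mice examined. Also compare loads and positive fractions by region, and check the marker by PCR whenever stool and contents disagree. Describe negatives as undetected at the sampled sites and limits.

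Support for this concern is sparse and comes from bacteria. Counting your stool-negative, segment-positive mice will show whether it extends to this yeast.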